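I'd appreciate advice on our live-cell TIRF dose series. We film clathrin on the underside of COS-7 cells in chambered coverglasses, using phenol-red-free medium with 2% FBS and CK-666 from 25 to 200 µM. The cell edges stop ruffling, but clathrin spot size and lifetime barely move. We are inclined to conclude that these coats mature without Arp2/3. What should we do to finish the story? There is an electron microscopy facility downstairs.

The 2% FBS in your imaging medium is enough for abundant branched actin to survive CK-666, and quiet edges don't demonstrate inhibition at coats. Repeat after about 18 hours in 0.1% FBS, treating with 200 µM for 4 hours without raising the serum. Compare with vehicle chambers starved alongside, because deprivation itself enlarges lattices. The serum evidence is qualitative, so take unroofed sister coverslips downstairs for platinum replicas and score branching at lattices. Your conclusion requires that networks largely disappear there with drug yet persist with vehicle.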